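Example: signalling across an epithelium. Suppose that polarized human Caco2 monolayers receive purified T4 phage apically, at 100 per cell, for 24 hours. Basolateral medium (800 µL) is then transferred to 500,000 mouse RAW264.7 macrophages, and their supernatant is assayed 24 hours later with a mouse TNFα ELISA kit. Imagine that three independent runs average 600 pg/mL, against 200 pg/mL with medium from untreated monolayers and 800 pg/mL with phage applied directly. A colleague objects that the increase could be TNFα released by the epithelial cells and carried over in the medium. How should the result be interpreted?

For carryover to explain the increase, epithelial TNFα would have to register as an extra 400 pg/mL. Caco2 cells are human, however, and mouse TNFα kits normally have negligible cross-reactivity with the human protein. Even at 1% cross-reactivity, the monolayer would need to supply roughly 40 ng/mL, far beyond the little TNFα that Caco2 cells secrete. Any epithelial cytokine that stimulated the macrophages would be part of the signalling being measured.

The TNFα therefore comes from the macrophages. Medium from phage-exposed monolayers triples their output, giving about two-thirds of the increase seen with direct phage exposure.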